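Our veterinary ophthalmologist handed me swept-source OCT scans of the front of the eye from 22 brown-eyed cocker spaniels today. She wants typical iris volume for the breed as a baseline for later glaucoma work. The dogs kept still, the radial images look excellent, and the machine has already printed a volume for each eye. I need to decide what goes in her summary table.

I doubt those printed volumes include the whole iris. Brown pigment hides the root, and the pupil edge blends into the lens, however still the dog keeps. Human irises can lose up to about a tenth on average this way, but I have no dependable canine figure.

I will retrace every slice, reaching the ciliary body junction first because outer tissue counts most, then the pupil edge and back surface. Once she has checked my outlines, I will recompute and tabulate the volumes. Subtracting the originals will reveal the offset in our dogs.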